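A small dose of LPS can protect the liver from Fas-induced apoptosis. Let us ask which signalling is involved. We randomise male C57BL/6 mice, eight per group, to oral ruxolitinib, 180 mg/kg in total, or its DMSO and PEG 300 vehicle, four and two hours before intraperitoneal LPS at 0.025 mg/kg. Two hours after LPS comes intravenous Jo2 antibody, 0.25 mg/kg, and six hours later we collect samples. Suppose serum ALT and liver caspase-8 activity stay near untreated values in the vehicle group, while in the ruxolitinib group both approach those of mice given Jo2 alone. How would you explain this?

I'll start with the LPS, which reaches TLR4 on Kupffer cells and other myeloid cells and triggers cytokine release. TLR4 doesn't itself need JAKs, but IL-6 and interferons do, so ruxolitinib could interrupt the message between those cells and hepatocytes. Jo2 then engages Fas, caspase-8 is activated, and dying hepatocytes release ALT. Since both readings move together, I read this as real apoptotic injury, although feedback from downstream caspases prevents me from placing the protection exactly at the receptor.

Could the drug cause that injury independently? The dose is high, and blocking IL-10 signalling could increase TNF, which also activates caspase-8. But this LPS dose is tiny, and hepatocytes with intact transcription resist TNF well, so injury matching Jo2 alone seems unlikely by that route. The solvent is shared with the protected group, so it cannot explain the difference.

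I also wonder where the drug acts. It reaches immune cells as well as hepatocytes, and at this dose its selectivity is imperfect. It could alter cytokine production or the response to it, which limits how precisely I can name the pathway.

My explanation is that LPS protection requires ruxolitinib-sensitive signalling, most likely JAK1/2, with IL-6-family cytokines acting through hepatocyte STAT3 as the leading but unproven candidate. I would add ruxolitinib with LPS alone and with Jo2 alone to check toxicity and sensitisation, measure serum cytokines and liver phospho-STAT3 at the time of challenge, and then test hepatocyte-specific STAT3 or gp130 deletion.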